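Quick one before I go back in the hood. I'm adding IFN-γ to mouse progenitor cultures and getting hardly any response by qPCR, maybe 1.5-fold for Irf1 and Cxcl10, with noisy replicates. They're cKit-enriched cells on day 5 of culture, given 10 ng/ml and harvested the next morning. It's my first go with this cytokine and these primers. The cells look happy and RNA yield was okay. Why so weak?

My first suspect is the cytokine, with the late harvest second. An active 10 ng/ml is plenty, and although the response peaks within hours, Irf1 should usually still be clearly up the next morning. Before you go in, check that the vial is mouse IFN-γ, because human barely works on mouse cells. Check the dilution arithmetic and storage too, since dilute stocks lose activity without carrier or after repeated thawing. Reconstitute as the datasheet says, dilute with 0.1% BSA and keep single-use aliquots at -80°C.

Today, treat wells with 0, 10 and 100 ng/ml from a fresh aliquot and harvest at 3 to 4 hours, with equal cell numbers and a master mix. Include RAW 264.7 cells or marrow macrophages if anyone has some, and a borrowed vial known to work. I'd expect Irf1 to rise around tenfold or more. If your usual stock now works, timing was the problem, and if only the borrowed one works, replace yours.

Untested primers come next, so look at your existing raw data. Scattered technical replicates, Cts above about 32 or multiple melt peaks point to the assay. Run no-RT and no-template controls, and a dilution series of stimulated macrophage cDNA, aiming for 90 to 110% efficiency. Cxcl10 may be barely detectable in untreated cells, which makes its fold change noisy.

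If the macrophages respond and your progenitors don't, look at the untreated wells. Early Cts for both genes suggest the culture is already making interferon, which compresses the fold change. Day 5 cKit cultures are also a variable mix of progenitors and maturing myeloid cells, so compare them with freshly enriched cells.

Should it remain unclear, stain for pSTAT1 (Y701) after 15 to 30 minutes of stimulation, using formaldehyde fixation and methanol permeabilization. That bypasses the primers and shows whether all the cells respond or only a subset.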